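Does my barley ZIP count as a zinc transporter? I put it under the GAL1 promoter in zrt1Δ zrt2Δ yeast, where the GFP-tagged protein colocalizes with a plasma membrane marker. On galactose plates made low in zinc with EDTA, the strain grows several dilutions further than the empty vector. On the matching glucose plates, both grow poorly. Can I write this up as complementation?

Yes, that is ordinary complementation. Growth in this host becomes tricky to read when an ER or Golgi ZIP slows the cells. Such a protein may release too much zinc into the cytosol despite the uptake defect, and you would then test for rescue with the cell-permeable chelator TPEN.

Your protein sits at the plasma membrane and improves growth when zinc is scarce, so there is no such defect to explain. Confirm the result in independent transformants, show the vector and glucose controls, and report that it supports zinc uptake.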